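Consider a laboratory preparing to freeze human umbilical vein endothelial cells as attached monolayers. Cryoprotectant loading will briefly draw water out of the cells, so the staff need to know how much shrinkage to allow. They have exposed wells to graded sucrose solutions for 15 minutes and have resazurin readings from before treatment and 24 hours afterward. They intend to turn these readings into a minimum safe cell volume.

Apparent shrinkage tolerance depends on the solute. Sucrose can damage attached endothelial cells more than NaCl at equal nominal osmolality, so sucrose alone may understate tolerance, while salt alone may overstate what is safe in sugar.

Repeat the experiment with both solutes side by side, matched from 500 to 4000 mOsm/kg in the same buffered saline containing calcium and magnesium. For 1500 mOsm/kg, add about 375 g sucrose or 38 g NaCl per kilogram of water. Verify by osmometry, because concentrated sucrose exceeds its ideal osmolality.

Calculate yield as each well's final-to-initial signal ratio divided by that of identically washed isotonic controls, and plot each solute separately. Agreement supports shrinkage as the cause of injury. Divergence calls for rechecking osmolalities and looking for detachment.

Choose an osmolality below the point where the worse curve drops appreciably. Isotonic osmolality divided by this value gives the minimum relative osmotically active volume. Laboratories report mixed results on the solute difference, so check its direction in your cells and confirm the limit with the complete cryoprotectant procedure.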